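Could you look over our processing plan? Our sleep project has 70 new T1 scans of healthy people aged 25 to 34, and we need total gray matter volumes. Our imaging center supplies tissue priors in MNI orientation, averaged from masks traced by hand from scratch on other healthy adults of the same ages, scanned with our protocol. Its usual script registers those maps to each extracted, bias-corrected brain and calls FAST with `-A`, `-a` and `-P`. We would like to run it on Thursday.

Thursday is fine, and the script can stay as it is.

What I check in any borrowed priors is where their labels came from. When they are averages of FAST segmentations seeded with standard MNI priors, they can retain the bias of that seed and should be rebuilt from prior-free runs. Yours were traced from scratch, so there was no automatic seed to inherit. Their MNI orientation only describes how the images are positioned. They also match your participants' ages, and `-P` already keeps them active through the final classification.

Run all 70 scans with the same settings. Overlay the registered priors on each brain to catch failed alignments, and inspect the output for clipped cortex or remaining nonbrain tissue. For each participant, sum the gray matter partial volume map and multiply by the voxel volume.

If you want to report accuracy, label a few of the new scans manually and calculate Dice overlap and signed volume differences. That is ordinary quality control, and nothing you describe calls for new priors.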